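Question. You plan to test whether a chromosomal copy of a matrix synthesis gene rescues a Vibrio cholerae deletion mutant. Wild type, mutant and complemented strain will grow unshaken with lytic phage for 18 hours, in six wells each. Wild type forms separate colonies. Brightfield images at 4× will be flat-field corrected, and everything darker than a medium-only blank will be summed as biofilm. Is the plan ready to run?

Model answer. Uneven illumination is the obvious concern, but flat-field correction deals with it.

The weakness is that objects are given an identity purely from their silhouettes. Different processes can leave similar outlines, so such a measurement takes in things it was never meant to describe. In images of porous gels, software treats stray droplets inside pores as walls and reports the pores too small, although it has traced every boundary correctly.

Here the misread objects are cell aggregates. After phage lysis, V. cholerae lacking matrix can gather into large dark masses that wild type doesn't form, possibly because released polymers push cells together. The deletion mutant will therefore score too high, and a successful rescue could look slight or absent.

The plan is not ready until segmentation has been calibrated on a matrix-null strain grown with phage, since blanks cannot reveal these masses. Provided the deletion abolishes matrix synthesis, the mutant itself will serve. Image it with and without phage throughout the run. Choose a maximum object area that rejects its aggregates and keeps mature wild-type colonies, then apply that limit to all three strains. In wells not used for calibration, the infected null should score near zero while merged wild-type colonies survive. Report aggregates separately, and confirm rescue with a matrix stain.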